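How can an accurate assay give the wrong amount? Iron oxide nanoparticles treated with warm citric acid may shed much of their iron as dissolved complexes and tiny fragments. Elemental analysis faithfully counts it all, so converting the result into particle mass gives too much. The error enters whenever an inclusive measurement receives an exclusive label.

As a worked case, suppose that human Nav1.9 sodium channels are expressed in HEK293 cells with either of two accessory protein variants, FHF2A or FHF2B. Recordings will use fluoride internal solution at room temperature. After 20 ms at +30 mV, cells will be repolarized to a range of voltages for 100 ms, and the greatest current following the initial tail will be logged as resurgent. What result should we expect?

The greatest current is another inclusive measurement, liable to overstate its namesake most where that is scarcest. True resurgence corresponds to the intact particles. The shed iron corresponds to a current that grows for tens of milliseconds, lasts at least a second and requires no FHF. It is probably window current, arising where activation and availability overlap. Expect apparent resurgence in both groups, therefore, and a false conclusion that the B variant produces it too.

The analogy cannot tell us how to separate the currents. That depends on knowing that Nav1.9's resurgence, produced by A-type FHFs, peaks in about 2 ms and decays with a time constant near 8 ms at −70 mV. Use the FHF2B traces to place a window after the tail, opening at roughly 4 ms or before, and closing ahead of the slow component. Calculate 100 times its largest leak-subtracted current divided by the peak transient near −30 mV. List the late current separately, without deducting it.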